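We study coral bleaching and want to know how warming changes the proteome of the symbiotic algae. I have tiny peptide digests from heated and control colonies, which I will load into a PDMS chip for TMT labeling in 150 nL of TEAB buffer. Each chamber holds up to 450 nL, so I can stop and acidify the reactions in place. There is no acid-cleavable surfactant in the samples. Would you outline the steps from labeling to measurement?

TMT data arise when each digest receives its own tag, excess reagent is consumed, and the pooled peptides release reporter ions in the mass spectrometer. Those signals reflect your algae only if the chambers empty reliably. Standard protocols consume the excess with hydroxylamine, but adding formic acid afterward in PDMS can turn channels dark and raise bubbles that hinder collection.

Use Tris for that job. Once labeling has run for an hour, deliver 50 nL of 200 mM Tris at pH 8 and shake for a second hour. The familiar quarter hour is too short to rely on with such slow mixing. Follow with 200 nL of 10% formic acid, for 400 nL at 5%. There is no need to remove TEAB. Without a surfactant to cleave, you may need only a brief acid incubation before pooling, C18 cleanup and measurement.

Experience with this fix is narrow, so test it on your device. Chambers containing only reagents should look unchanged after acidification, and a fresh peptide introduced after the Tris hour should remain untagged.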